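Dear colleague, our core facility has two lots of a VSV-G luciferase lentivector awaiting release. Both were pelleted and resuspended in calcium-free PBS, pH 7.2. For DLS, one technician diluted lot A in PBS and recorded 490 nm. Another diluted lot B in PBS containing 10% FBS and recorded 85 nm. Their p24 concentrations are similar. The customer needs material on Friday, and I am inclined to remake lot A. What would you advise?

The diluents could explain the whole difference. VSV-G vector forms clusters near 400-500 nm in plain PBS, and abundant serum separates them.

Split both lots between both diluents at equal p24, matching standing time and staying below pH 7.4. Repeat with tenfold less vector to increase serum per virion. Size should follow the diluent. Measure the FBS diluent alone, and verify dispersal by signal retention after 0.2 µm filtration of spare aliquots. Published support is limited, so rely on this crossover and a transduction assay before remaking anything.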